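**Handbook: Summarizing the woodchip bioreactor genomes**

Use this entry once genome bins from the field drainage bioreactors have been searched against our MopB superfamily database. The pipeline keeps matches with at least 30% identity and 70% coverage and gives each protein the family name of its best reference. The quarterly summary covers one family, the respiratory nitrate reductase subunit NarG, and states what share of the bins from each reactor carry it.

1. Note which family is being reported. Best matches inflate counts when a target has a close relative that lost its cofactor, as cytoplasmic formate dehydrogenase has in NuoG and FwdB has in FhcB. Those targets need a metal-ligand check on every hit. NarG belongs to neither pair, and NuoG and FhcB match their own relatives far better, so use the usual assignments.
2. Take the NarG rows without filtering for a cysteine or selenocysteine ligand. NarG binds molybdenum through aspartate, so that filter would discard real enzymes.
3. Count each positive bin once, because extra copies do not represent extra carriers.
4. Divide positive bins by all bins surveyed in that reactor. Record the cutoffs and bin completeness, since both affect detection.
5. Report the figure as NarG-family prevalence. The family also includes closely related nitrite oxidoreductases, and sequence similarity alone establishes neither activity nor reaction direction.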